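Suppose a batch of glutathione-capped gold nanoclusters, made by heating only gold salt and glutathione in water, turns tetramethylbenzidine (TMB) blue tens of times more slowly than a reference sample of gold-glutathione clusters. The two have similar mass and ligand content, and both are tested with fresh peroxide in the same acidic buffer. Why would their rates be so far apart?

Remake the batch with NaOH added to reach pH 10 before heating, then grow it at 70 °C and 500 rpm for 24 hours. An unadjusted mixture is near pH 2 and yields clusters roughly 30 times less active toward TMB, with little difference in mass or ligand content. That probably explains your gap, so check how the reference was made. The underlying reason is unknown, though base may affect gold oxidation state, ligand bonding or the amount of active material. Neutral assays slow both products, so test the replacement in acid.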